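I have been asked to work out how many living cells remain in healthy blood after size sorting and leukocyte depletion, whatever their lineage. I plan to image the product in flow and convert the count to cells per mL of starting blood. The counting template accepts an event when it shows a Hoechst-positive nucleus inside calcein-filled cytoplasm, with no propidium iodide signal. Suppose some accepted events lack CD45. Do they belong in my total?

I would worry if DNA staining alone made something a cell, because bare nuclei account for roughly half the nucleated background in this sort of product. But my template requires cytoplasm that holds calcein and a membrane that excludes propidium iodide at the moment of imaging. A bare nucleus fails that definition whether it arrived in the blood or was released during handling. The accepted events are living cells, and I am making no claim about their lineage. I will include the CD45-negative ones and divide the total by the blood volume analyzed.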